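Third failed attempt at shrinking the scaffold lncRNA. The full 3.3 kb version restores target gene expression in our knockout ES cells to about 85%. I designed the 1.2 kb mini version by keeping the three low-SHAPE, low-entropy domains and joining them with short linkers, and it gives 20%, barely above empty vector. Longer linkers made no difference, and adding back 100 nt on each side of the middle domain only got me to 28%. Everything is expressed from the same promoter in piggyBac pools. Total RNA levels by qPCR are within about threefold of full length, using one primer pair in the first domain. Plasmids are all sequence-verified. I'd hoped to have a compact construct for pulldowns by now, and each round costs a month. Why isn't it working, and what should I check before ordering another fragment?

My best bet is that the missing 2.1 kb contains something essential. Low SHAPE and low entropy identify well-defined folds, but protein-binding motifs, repeats and nuclear retention signals often lie in the flexible regions you removed. The failure of longer linkers argues against simple spacing, and 28% may not really differ from 20%. Before redesigning, though, spend a week on your existing pools, because one qPCR amplicon cannot show that the mini RNA is intact or in the right place.

Check localization first. Compare mini and full length in cytoplasmic, nucleoplasmic and chromatin fractions, with Malat1 and spliced Gapdh as controls, or use smFISH. If the mini is exported, restore candidate retention sequence or append a known element such as SIRLOIN.

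Use the same RNA for end-to-end RT-PCR and 3' RACE, and sequence the products. New junctions can cause cryptic splicing or early polyadenylation that your first-domain primers would miss, and the fix is to mutate the offending site. Include no-RT controls, since the integrated DNA also amplifies. If the mini is threefold lower, dose could contribute, so compare rescue in clones with matched expression.

If the RNA is intact, correctly localized and abundant enough, probe it by targeted SHAPE-MaP in cells and compare each domain with full length. A changed profile calls for new boundaries or restoring a lost pairing partner. Matching profiles point to missing functional sequence.

In that case, work down from the construct that rescues. In one parallel round, make six to eight deletions of about 300 nt across the omitted regions, plus one deletion of each retained domain, all by PCR from your existing plasmid. Also restore each whole omitted segment to the mini, since redundant elements escape small deletions. Conservation, repeats and CLIP peaks can guide the boundaries.

Meanwhile, start the pulldowns with full length. A 3.3 kb RNA is fine for ChIRP or RAP-MS, and your knockout provides an excellent negative control.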